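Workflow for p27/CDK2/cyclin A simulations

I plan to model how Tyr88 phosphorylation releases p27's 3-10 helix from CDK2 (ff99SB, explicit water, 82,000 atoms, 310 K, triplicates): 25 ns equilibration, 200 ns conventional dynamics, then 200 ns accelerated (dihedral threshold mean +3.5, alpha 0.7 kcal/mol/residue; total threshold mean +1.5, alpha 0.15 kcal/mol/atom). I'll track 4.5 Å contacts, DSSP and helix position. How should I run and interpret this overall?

Contacts, DSSP and helix position respond to anything that dislodges or melts the helix, including the boost itself. Here the dihedral settings are conventional, but the total threshold lies 123,000 kcal/mol above the mean, with alpha at 12,300. The usual offset is roughly 0.15 to 0.2 kcal/mol/atom, so 1.5 may be a decimal slip.

Accelerated dynamics scales forces by [alpha/(alpha + E − V)]², initially about 1/121 here. Potential energy would therefore climb most of the way to the threshold, roughly equivalent to heating by hundreds of kelvin, while the thermostat still reads 310 K. Water structure and protein packing would deteriorate, giving apparent release even if phosphorylation did nothing. Reweighting could not recover the native ensemble.

As written, the accelerated stage would most likely show nonspecific unfolding. Reset the total offset and alpha to about 0.16 kcal/mol/atom each (roughly 13,000 kcal/mol), and confirm in a short pilot that CDK2 and cyclin A stay folded. Run unphosphorylated and phospho-Tyr88 complexes identically, using compatible phosphotyrosine parameters and each system's own mean energies. Preferential helix exit after phosphorylation, with the cores and cyclin anchoring intact, would support the mechanism. Equal exit in both suggests excessive boosting, while no exit within 200 ns is inconclusive. Accelerated times are not physical release times.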